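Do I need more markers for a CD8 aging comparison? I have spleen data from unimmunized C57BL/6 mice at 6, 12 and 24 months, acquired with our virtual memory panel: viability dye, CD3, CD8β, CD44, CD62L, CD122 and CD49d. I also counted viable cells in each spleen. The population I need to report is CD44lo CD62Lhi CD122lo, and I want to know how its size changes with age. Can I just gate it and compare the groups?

You can, and your panel is sufficient.

An extra marker becomes necessary when this panel is used to count CD44hi CD122hi CD49dlo cells as virtual memory. That gate includes Ly49+ regulatory CD8 cells, which peak in midlife while the Ly49− cells keep increasing, so it has to be separated by Ly49 before ages are compared. You are counting CD44lo CD122lo naive cells. The regulatory cells in question are high for both markers and already fall outside your gate.

The ordinary analysis will do the job.

1. Check compensation and remove any stretches of unstable acquisition.
2. Gate lymphocytes, singlets and live cells, and then take the CD3+ CD8β+ population.
3. Draw the CD44lo CD62Lhi gate and retain the CD122lo events. Use the same boundaries for samples stained and acquired together, and inspect each plot. CD62L can be shed during handling, so look closely at any sample that was delayed.
4. Record the naive percentage of CD8 cells for each animal.
5. Calculate naive cells per spleen as viable splenocyte count × naive events ÷ all live single-cell events. Take that denominator without the lymphocyte restriction, so that it matches what you counted.
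6. Plot individual mice and compare ages with a method that tolerates unequal variance, such as Welch's ANOVA. Expect the oldest animals to be the most variable.

Give the absolute numbers the most weight. A naive percentage can drop merely because memory-phenotype cells have expanded, whereas cells per spleen tells you whether the naive pool itself has shrunk.

If you later study the virtual memory gate, be aware that labs report differing results on its regulatory component, and check it with a Ly49 stain in your own mice. For the present question, you can use the files you already have.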